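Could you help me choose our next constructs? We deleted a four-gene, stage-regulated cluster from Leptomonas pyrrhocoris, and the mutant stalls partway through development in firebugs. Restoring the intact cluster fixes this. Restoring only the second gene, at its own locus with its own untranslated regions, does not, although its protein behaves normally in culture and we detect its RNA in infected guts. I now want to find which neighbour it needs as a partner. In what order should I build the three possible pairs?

First stain for the second gene's protein in cells dissected from firebugs. Your partner search assumes it is there, but trypanosomatids regulate expression largely after transcription, and a construct can pass both your checks without making detectable protein in the insect. Evidence for this is limited, so test your own line.

Infect bugs in parallel with wild type, deletion, single-gene and whole-cluster lines. Dissect when wild type expresses the protein, including before the lines diverge if expression starts that early. Run immunofluorescence beside cultured add-back cells at identical settings, taking background from gut-derived deletion cells. Assign stages by shape, then compare intensity, location and fraction positive with the whole-cluster line within each stage.

If expression matches, the gene alone is insufficient and the search is justified. Preserve native order and spacing where possible, because reassembled loci can fail too. If protein is missing from stages that normally have it, redesign the construct first. If those stages never appear, absence could be cause or consequence of the stall. Neither negative result shows that a partner is needed.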